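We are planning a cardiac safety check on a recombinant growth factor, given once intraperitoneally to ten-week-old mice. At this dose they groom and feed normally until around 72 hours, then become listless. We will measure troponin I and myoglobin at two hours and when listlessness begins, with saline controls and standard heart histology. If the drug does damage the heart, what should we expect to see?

Look at how much time passes between your two samples. When something is released for a limited period and continually removed, measurements on either side of that period can both be blank. Lung researchers face a similar gap with a macrophage dye, which other cells can pick up temporarily during inflammation, possibly by swallowing labelled ones. Their first and last checks show nothing amiss.

Your first bleed could come before damage starts, and your second after the markers have gone. They can be high in mice that seem well and normal in sick mice whose hearts are still damaged, probably because release has died down. So you might get normal values throughout and wrongly clear the drug. That is only a suspicion for your protein, and labs disagree on whether troponin falls after 36 hours or remains raised at 48.

Check by sampling at about 24 and 48 hours, and at 6–8 hours if you can, with saline controls bled the same way each time. Give troponin the most weight, since myoglobin also comes from skeletal muscle. Standard histology can miss this injury, so don't let it overrule a rise.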